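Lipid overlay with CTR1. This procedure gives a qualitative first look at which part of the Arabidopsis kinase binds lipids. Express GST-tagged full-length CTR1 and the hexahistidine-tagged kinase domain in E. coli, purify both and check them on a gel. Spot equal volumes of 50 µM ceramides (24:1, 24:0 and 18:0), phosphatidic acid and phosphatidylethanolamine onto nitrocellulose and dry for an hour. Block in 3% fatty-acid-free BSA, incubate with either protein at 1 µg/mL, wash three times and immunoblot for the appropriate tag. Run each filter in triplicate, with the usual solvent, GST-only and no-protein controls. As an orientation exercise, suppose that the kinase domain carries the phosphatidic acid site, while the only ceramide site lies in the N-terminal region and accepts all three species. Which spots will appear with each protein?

I'll start by mapping the sites onto the constructs. Full-length CTR1 contains both the N-terminal ceramide site and the kinase domain's phosphatidic acid site. The isolated kinase domain keeps only the second, and neither has a site for phosphatidylethanolamine.

Could either protein simply stick to greasy spots? Dried lipids are unnatural surfaces, and partly misfolded bacterial protein can adhere to them. To change the pattern, though, that sticking would have to rival specific binding at roughly 10–30 nM protein, after blocking with 3% BSA and three washes. That seems unlikely for reasonably soluble preparations. General stickiness should also show up on phosphatidylethanolamine, while the GST-only and no-protein filters cover binding by that tag and by the antibodies.

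I also wonder about the different tags. GST dimerises and can strengthen apparent binding, and the two antibodies will differ in sensitivity. That could change spot intensity appreciably, so I wouldn't compare affinities between filters. It is unlikely to change a qualitative pattern, however, and the kinase domain's phosphatidic acid spot will show that the protein and its detection are working when its ceramide spots stay blank.

I therefore expect full-length GST-CTR1 to give spots at phosphatidic acid and all three ceramides, 24:1, 24:0 and 18:0, though not necessarily equally strong ones. The His-tagged kinase domain should give a spot only at phosphatidic acid. Phosphatidylethanolamine and solvent should be blank with both, as should the GST-only and no-protein filters. The procedure is suitable for this first look.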